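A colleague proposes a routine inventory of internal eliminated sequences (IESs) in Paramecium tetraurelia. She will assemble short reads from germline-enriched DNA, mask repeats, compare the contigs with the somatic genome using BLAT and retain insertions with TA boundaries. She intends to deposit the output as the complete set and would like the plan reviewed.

The output will fall roughly 5% short, partly through losing IES pairs spaced one or a few nucleotides apart. These might fail the filter as merged insertions or disappear during assembly or masking. She should map reads to the somatic genome, locate pile-ups of alignment ends lacking calls, and follow these through each stage with simulated pairs and single controls. Where pairs merge and get rejected, she should test splitting them into two TA-bounded deletions that restore the somatic sequence. I recommend depositing her calls as a core set, with read-only candidates alongside.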